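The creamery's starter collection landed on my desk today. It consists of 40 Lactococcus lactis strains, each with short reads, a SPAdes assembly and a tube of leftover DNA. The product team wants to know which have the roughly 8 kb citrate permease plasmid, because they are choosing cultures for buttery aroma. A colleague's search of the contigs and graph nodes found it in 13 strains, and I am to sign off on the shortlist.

Can I really reject the other 27? Both searches looked downstream of the same graph simplification, which can remove a plasmid completely despite ample reads. What I know of this comes from E. coli, so I cannot guess its frequency in Lactococcus. I need to examine the reads of all 27.

For each strain, I'll use its assembly and the citrate plasmid as a joint mapping target for the trimmed reads, which exposes shared sequence as ambiguous. I want breadth (covered plasmid bases over plasmid length) and relative depth (plasmid median over chromosomal median). Lacking tested cutoffs, I'll calibrate on verified positive and negative strains.

A strain joins the shortlist if coverage is nearly continuous and as deep as in carriers. Insertion sequences alone won't count, and trace coverage might be contamination or a few carrying cells. Reassembly with plasmidSPAdes may recover the molecule, though it can fail when plasmid and chromosome depths match. Borderline strains get PCR from those leftover tubes.

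Well-sequenced blanks will read "not detected in the reads", since subculturing or DNA preparation could also have lost the plasmid.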